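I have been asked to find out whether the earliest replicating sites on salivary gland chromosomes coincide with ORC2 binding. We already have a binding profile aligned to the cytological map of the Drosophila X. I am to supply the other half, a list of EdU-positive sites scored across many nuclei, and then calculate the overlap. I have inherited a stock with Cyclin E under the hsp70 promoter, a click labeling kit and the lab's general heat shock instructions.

The overlap will only mean something if my list comes from nuclei that have just begun replicating. In nuclei further along, EdU also marks places that forks have moved into, and I would count those as start sites lacking ORC2.

So the induction matters most. The usual 37 °C would give me delayed, staggered entry, probably because transcription shuts down and restarts at different times in different cells. Waiting two or three hours would get everything labeled, but at assorted stages. At 35 °C, entry should fit into about 20 minutes.

My plan is as follows.

1. I will collect third instars on the verge of pupation. Their endocycles have mostly finished, yet their glands can manage another round.
2. I will keep them at 35 °C for 30 minutes, below the waterline in a damp tube with an air supply, then move them to room temperature.
3. For a pilot, I will dissect at 60, 70, 80, 90 and 100 minutes after heating ends, taking unshocked larvae of matching stage too.
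4. Each gland will go into PBS with 4 µM EdU for 7–10 minutes and straight into fixative.
5. I will classify nuclei before mapping anything. The earliest have a weak overall signal, a few dozen bright sites in loose chromatin and puffs, and blank compact bands. Bright paired stripes come next. Signal restricted to thick bands and the chromocenter suggests a lingering natural S phase, so I will exclude those nuclei.
6. I will collect the real set at the first time when almost all nuclei look early, which I expect between 70 and 90 minutes, and calculate the overlap from the earliest class.

The case for 35 °C is qualitative, and the timings come from SuUR mutants raised at 18 °C, hence my pilot. I also need to check my X sites against naturally early nuclei. Any late-replicating comparison set must come from unshocked animals, because induced replication seems to stall midway and is hard to tell from natural replication beyond about three hours.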